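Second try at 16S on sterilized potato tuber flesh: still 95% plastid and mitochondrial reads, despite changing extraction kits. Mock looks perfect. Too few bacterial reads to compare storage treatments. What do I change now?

Reduce host amplification, since extraction kits won't separate organelle DNA from bacterial DNA.

1. Try 799F/1193R, which discriminates against plastids. Gel purify the roughly 400 bp bacterial product (longer with tails) away from the larger mitochondrial band. Success varies between tissues, so check by sequencing.
2. If host still dominates, add blocking oligos matching the remaining potato organelle sequences to the first PCR, with 3′ C3 spacers to prevent extension. Alternatively, use V4 with plastid and mitochondrial PNA clamps, starting at 0.5 to 1 µM each, with 10 seconds at 78 °C before annealing. Check that both match potato.
3. Failing that, enrich cells before extraction by homogenizing gently, spinning out starch at about 500 g, and pelleting the supernatant.

Pilot on six existing extracts, with extraction blanks and a diluted mock, checking any blockers for lost taxa. Tuber flesh holds few bacteria, so suppressing host also exposes contaminants. If your current bacterial reads differ clearly from blanks, deeper sequencing works too: 200,000 reads gives about 10,000 usable ones.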